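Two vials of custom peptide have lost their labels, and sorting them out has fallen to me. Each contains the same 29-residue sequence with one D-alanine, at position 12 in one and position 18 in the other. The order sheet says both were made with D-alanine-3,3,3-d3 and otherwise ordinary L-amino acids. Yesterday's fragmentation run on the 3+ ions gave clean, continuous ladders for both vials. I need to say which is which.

The three deuteriums make the D-alanine 3.019 Da heavier, so I can locate it by mass. With an unlabelled D-residue I would depend on intensity changes against an all-L reference, and 3+ can hide those even when 4+ shows them. Here, yesterday's ladders are enough. I will inspect b12 through b17, which carry the extra mass only if the label is at position 12. Then I will check y12 through y17, which carry it only if the label is at position 18, and relabel the vials without running another charge state.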